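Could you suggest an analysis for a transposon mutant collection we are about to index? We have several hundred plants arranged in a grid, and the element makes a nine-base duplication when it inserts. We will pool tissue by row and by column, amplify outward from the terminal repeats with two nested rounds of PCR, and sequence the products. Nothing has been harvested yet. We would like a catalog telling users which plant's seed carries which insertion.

Base the catalog on seeing each insertion in two independently sampled pools. Requiring both junctions or a typical heterozygous read count would throw out many good mutants. Amplification and alignment depend on each junction's repeat variant and flank, so one end can vanish even at great depth. Those properties are the same in every pool, which makes recovery repeatable.

1. Harvest row and column tissue from leaves on opposite sides of each plant, preferably using plants in which transposition has stopped. This matters greatly, because agreement between two samples of one leaf cannot exclude a somatic sector.
2. Authenticate reads using the element's bases beyond the primer, and require the genomic alignment to start close to the junction.
3. Subtract eight from reverse-read start coordinates and total both orientations. Treat a second junction as a bonus.
4. Retain reads with as many as four equally good placements. Choose the best-supported location for each insertion and mark ties.
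5. Combine coordinates within roughly three bases only when they occur in the same pools. Different insertions can be a single base apart.
6. Calculate normalized count = raw count × mean pool total / this pool's total. Derive a low detection floor from stray counts in unrelated pools, regardless of how abundant other insertions are.
7. Assign a site to a plant when exactly one row and one column clear the floor. The counts will often be close, but tenfold differences are allowed.
8. Label sites on one axis as probably somatic, sites everywhere as ancestral, and sites in several rows and columns as shared germinal insertions awaiting genotyping.

For quality control, plot row against column counts and look for correlation. Germinal calls should be evenly spread, so examine calls where pools crowded with single-axis sites cross. End bias depends on the protocol, so measure it among your two-axis calls. Confirm transmission in progeny, including some faint and one-ended entries.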